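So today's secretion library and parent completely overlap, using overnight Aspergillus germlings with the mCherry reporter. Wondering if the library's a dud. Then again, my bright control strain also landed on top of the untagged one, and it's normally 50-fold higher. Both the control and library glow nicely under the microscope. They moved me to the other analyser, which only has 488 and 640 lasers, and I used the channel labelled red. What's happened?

Almost certainly that analyser isn't exciting your mCherry, so today's run says nothing about the library. Losing a 50-fold control that still glows under the microscope points squarely at the optics. mCherry absorbs best near 587 nm and emits near 610 nm, so it really wants a 561 nm laser. The channel labelled red is usually the 640 nm laser with a filter around 660/20, meant for dyes such as APC, and mCherry is essentially invisible there.

The best fix is to go back to your usual machine, or any with a 561 nm laser and a filter near 610/20. A 532, 552 or 594 nm laser with a suitable filter also works. Ask for the laser and filter list when booking, because colour labels vary between instruments.

If you're stuck with this one, look for a detector on the 488 nm laser around 610/20, often called PE-Texas Red or ECD. Failing that, try the PerCP or PE channel. Check today's files first, as those channels may already have been recorded. Excitation at 488 nm is only around a tenth of the maximum and germlings autofluoresce, so you may recover the bright control but still miss modest differences within the library. Plotting that signal against the green channel helps separate mCherry from autofluorescence.

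The quickest confirmation is to run the untagged and bright strains on a 561 nm instrument, where the usual gap should return. If it doesn't, check the detector voltage and that your scatter gate holds germlings rather than debris or ungerminated spores. Only judge the library once those controls separate, comparing its bright tail with the parent's at matched germling size.

If you can get a slot today, keep the samples on ice in the dark so they don't grow longer, and strain them just before running. Otherwise, germinate a fresh batch from the same library stock, and run those two controls first whenever you change machines.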